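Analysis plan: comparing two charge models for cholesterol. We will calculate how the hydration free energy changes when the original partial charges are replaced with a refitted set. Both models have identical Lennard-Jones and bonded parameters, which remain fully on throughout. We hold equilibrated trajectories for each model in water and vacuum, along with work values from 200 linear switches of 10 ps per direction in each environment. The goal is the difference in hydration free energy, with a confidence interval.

Apply the Bennett acceptance ratio to the existing forward and backward work values, separately for water and vacuum. Subtract the vacuum result from the water result. Obtain the interval by bootstrapping switches within each direction, after confirming that their starting frames are decorrelated.

Linear coupling is appropriate for these data. It becomes wasteful when a bulky solute grows into water within picoseconds, because solvent stays inside the forming cavity and is forced out late. That circumstance would justify enveloping distribution sampling with negative s and a moving energy offset. Here cholesterol keeps its full Lennard-Jones interactions, so the cavity exists from beginning to end. For a purely electrostatic change, that alternative path offers little, and we will keep the switches as run.

For each environment, we will plot forward work against negated backward work as overlaid histograms and report mean dissipation, (⟨W_forward⟩ + ⟨W_backward⟩)/2. If the histograms barely overlap, we will repeat that leg with longer switches. Otherwise, we will report the difference and its 95% interval.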